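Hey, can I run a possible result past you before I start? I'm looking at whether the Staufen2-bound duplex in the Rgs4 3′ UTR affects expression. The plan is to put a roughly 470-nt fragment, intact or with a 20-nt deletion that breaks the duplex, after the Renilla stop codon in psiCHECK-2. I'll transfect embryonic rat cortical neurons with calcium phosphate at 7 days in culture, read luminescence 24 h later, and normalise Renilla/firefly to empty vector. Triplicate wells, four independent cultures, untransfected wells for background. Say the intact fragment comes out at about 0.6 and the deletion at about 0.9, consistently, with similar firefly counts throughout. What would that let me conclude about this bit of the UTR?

Let's follow a neuron through this. At day seven we cover it in calcium phosphate precipitate, wash it and return it to medium. It experiences shifts in pH and calcium, and stress could alter its RNA granules and translation. But it then has most of a day to recover while making both luciferases from the same plasmid. To create our difference, the stress would have to depend on those 20 nucleotides, and similar firefly counts across four cultures argue against unequal toxicity. At lysis we should have a young, functioning neuron, although any transfected glia will contribute some light too.

Now we ride along with the Renilla message. Could the hairpin interfere with luciferase itself? The ribosome reaches the stop codon and releases the enzyme before meeting the duplex, so every construct makes an identical protein. We would need an unusual interaction with the Renilla coding sequence to get a large reporter-specific effect, and nothing here suggests one. If the fragment reduces translation or shortens the message's life, that is the regulation we set out to measure.

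Finally, let's look at what the deleted message has lost. It lacks the duplex, but also 20 nucleotides that could bind a microRNA or another protein. That is a realistic alternative, and it limits what we can say about mechanism while leaving the measured effect intact.

So we could conclude that this fragment represses reporter expression by about 40% in these cultures, and that the deleted stretch is needed for most of that. The deletion raises expression 1.5-fold and removes roughly three quarters of the repression, consistent with the duplex being a repressive element. To establish that pairing matters, we would use disrupting and compensatory substitutions. Staufen2 knockdown would test its involvement, and reporter RNA levels would help separate decay from translation. As a first experiment, the plan is sound.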